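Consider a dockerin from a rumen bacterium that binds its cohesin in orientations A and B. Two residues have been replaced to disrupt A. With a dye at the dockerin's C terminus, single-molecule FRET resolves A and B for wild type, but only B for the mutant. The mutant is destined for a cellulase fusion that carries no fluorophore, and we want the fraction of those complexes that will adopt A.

At equilibrium, the fraction f in A has odds K = f/(1−f) = exp(−G/RT), where G is the free energy of A minus that of B.

Let the mutation add m to G. The dye has different surroundings in A and B, even at a terminus, so it adds d. Together they may contribute an interaction, c. With energies in units of RT:

K(unlabeled wild type) = K₀
K(labeled wild type) = K₀ exp(−d)
K(unlabeled mutant) = K₀ exp(−m)
K(labeled mutant) = K₀ exp(−m−d−c)

FRET supplies the second line and an upper bound on the fourth, but we need the third. Two wild-type peaks show only that d alone does not erase A. The missing peak shows that m+d+c does, which allows m to be small. If K₀ were 6 and the mutation halved it, A would still make up three quarters of unlabeled complexes. Counting more molecules cannot separate the terms, and no wild-type control contains c. The procedure follows.

1. Model the dye in both orientations, and favor sites away from the interfaces and mutations.
2. Establish a dye-free readout. If A and B differ mechanically, pull through site-specific tethers, keeping traces in which a marker domain on each partner unfolds.
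3. Classify whole traces, since a strong complex can break at low force after a stabilizing domain unfolds. Confirm that fractions are independent of speed and that opposing mutations move them oppositely.
4. Compare wild type between methods. Depletion of A in FRET suggests a positive d.
5. Most importantly, pull on both labeled and unlabeled mutant. Their odds ratio estimates exp(−d−c), while unlabeled mutant over unlabeled wild type estimates exp(−m).
6. Vary contact time, because brief contacts may reflect association rates instead of the equilibrium assumed here.
7. Report f for the unlabeled mutant. Until measured, it could be anywhere from near zero to almost the wild-type value.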